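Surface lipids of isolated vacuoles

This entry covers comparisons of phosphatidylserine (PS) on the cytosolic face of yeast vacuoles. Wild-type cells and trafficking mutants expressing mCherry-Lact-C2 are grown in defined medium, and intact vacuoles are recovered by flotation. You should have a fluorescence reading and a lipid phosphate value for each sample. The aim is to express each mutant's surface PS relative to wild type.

1. Isolate vacuoles from probe-expressing cho1Δ cells too, growing all strains in identical medium with 1 mM ethanolamine. These membranes lack PS, so their signal estimates the background.
2. Using fluorescence per phosphate, compute (mutant − cho1Δ) / (wild type − cho1Δ). Simple division leaves the background in and makes severe losses look modest.
3. Remeasure whenever the medium changes. On secretory vesicles, background depends on medium and may reach two-thirds of the normal signal. That tentative figure may not hold for vacuoles, so rely on your own control.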